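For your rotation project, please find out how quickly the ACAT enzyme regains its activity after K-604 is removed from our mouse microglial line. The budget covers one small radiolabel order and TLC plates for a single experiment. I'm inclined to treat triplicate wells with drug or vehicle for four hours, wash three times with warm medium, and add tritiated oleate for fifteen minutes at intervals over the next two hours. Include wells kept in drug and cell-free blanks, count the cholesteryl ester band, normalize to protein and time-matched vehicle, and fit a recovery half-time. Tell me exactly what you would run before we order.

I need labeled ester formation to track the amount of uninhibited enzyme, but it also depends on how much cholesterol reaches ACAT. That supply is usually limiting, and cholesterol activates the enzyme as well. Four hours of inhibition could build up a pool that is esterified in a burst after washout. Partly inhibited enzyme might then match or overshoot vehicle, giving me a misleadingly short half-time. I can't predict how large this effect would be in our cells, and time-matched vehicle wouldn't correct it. Since I cannot size that bias, can I hold the substrate constant instead? Solubilized enzyme in mixed micelles with excess cholesterol would see the same supply whatever the cells had accumulated. Two further points emerge only from experiments, and the data so far are sparse. Even a few minutes of inhibition tends to produce an overshoot in intact cells, so shortening treatment is no remedy. Also, K-604 inhibition persists through the micelle preparation despite dilution, which lysates from unwashed drug wells would confirm for us.

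I would therefore buy labeled oleoyl-CoA and keep the four-hour treatment. I would harvest triplicate drug and vehicle wells before washing and at 0, 15, 30, 60, 90 and 120 minutes afterward. For each, 10 µL of CHAPS lysate goes into 100 µL of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate, followed by ten minutes with label at 37°C. After TLC, I would fit the half-time to blank-corrected ester counts per milligram of protein, relative to time-matched vehicle.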